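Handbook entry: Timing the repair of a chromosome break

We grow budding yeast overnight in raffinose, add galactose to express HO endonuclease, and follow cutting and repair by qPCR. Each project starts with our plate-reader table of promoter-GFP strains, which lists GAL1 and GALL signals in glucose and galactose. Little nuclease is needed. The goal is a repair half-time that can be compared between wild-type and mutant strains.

Tables like this come from reading reporters fully repressed and fully induced. Glucose adds Mig1 repression, so they omit what happens overnight in raffinose. Any breaks made then get a head start, distorting the half-time.

1. Build with single-copy, full-length GAL1. Although roughly 50-fold weaker when induced, GALL leaks more in raffinose, probably because Gal80 needs a pair of Gal4 sites that the truncation splits.
2. Add a raffinose column to the table, using verified single-copy reporters without degrons, since unstable reporters conceal faint expression. Read them at steady state.
3. Subtract medium-matched, reporter-free cells and divide by similarly corrected, fully induced GAL1. This puts every leak on one scale.
4. Confirm prompt, uniform induction with a destabilized reporter, because staggered cutting blurs repair timing.
5. Keep HO strains on glucose. Assay cut and repaired loci after raffinose growth and in an uninduced final sample, because fluorescence cannot exclude rare cutting.
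6. Fit half-times only when that background is acceptably low. Otherwise, shorten raffinose growth or add a second control over nuclease activity.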